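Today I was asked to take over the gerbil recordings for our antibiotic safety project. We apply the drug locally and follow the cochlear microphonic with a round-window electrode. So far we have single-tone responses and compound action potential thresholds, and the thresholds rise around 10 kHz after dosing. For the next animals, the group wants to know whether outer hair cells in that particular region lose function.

The choice that counts is to put a suppressing tone at 10 kHz and the probe about an octave beneath it, near 4.8 kHz. I'll subtract complex microphonic amplitudes at the probe frequency, CM(probe) − CM(probe + suppressor). What remains comes from around the suppressor's place, whereas our single-tone records blend that region with many others.

My instinct would have been to set both tones near 10 kHz. But that picks out cells at the probe's peak, where rapidly changing phase makes their currents nearly cancel. The chinchilla rule of thumb at 4 kHz is a residual about 18 dB under the unsuppressed response, and spectral ripples don't promise anything larger. With octave spacing the selected cells work almost in step, and it is about 8 dB under. Those values are thinly supported, and I can't assume they transfer to gerbils or drug injury. I'll try both spacings at several nearby frequencies before dosing.

I need one speaker per tone, with the probe initially at 30 dB SPL and the suppressor at 55. I should resist turning the suppressor up, since models suggest that this could mask the loss of gain I'm looking for.

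How long will it take? If noise is independent, being D dB down costs 2 × 10^(D/10) times the averages per condition for equal signal-to-noise ratio. If 50 sweeps suffice for the probe alone, I need about 650 at 8 dB down and over 6,000 at 18.

Duplicate runs will give me noise as half their difference. I'll keep baselines that are at least 6 dB above it and agree within about 5 dB.

Then I'll step both tones together at a fixed ratio and plot the drug effect by suppressor frequency. A second ratio and the threshold shifts should put the loss in the same spot. If any probe drops below about 2 kHz, I'll check for steep phase slopes that could indicate nerve activity.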